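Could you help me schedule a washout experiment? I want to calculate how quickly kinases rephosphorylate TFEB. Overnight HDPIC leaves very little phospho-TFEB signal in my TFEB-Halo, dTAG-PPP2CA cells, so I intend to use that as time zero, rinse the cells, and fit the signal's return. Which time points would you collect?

Check time zero first. HDPIC can deplete TFEB-Halo without dephosphorylating it, so your curve might measure protein replacement. Its covalent attachment to Halo also survives rinsing.

Blot total TFEB across doses in matched active-enzyme, H118Q and tag-only lines. If it fades everywhere without shifting, move TFEB to bromoTAG and use non-covalent BDPIC, initially at 100 nM for two hours. Once you see a shift that requires active enzyme, wash out and sample at 0, 0.5, 1, 2 and 4 hours. Fit phospho-signal divided by total TFEB, remembering that recovery also reflects compound clearance.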